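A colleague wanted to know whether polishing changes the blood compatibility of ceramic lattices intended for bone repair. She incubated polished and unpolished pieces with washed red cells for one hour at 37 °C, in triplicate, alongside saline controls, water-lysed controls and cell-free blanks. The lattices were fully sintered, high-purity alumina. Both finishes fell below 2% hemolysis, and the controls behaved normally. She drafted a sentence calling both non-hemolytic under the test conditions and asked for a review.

A quick pass at one hour can wrongly clear a scaffold that dissolves or exchanges ions. Calcium magnesium silicates, for instance, keep altering the medium, and samples that match early may differ widely by the next day. Such materials need an additional 24-hour reading with its own controls.

These lattices, however, are sintered alumina, which is essentially inert in buffered saline at body temperature. Polishing does not make it soluble. There is no continuing reaction for the short incubation to miss, so her routine assay suits the question.

The review need only confirm the ordinary details. Mass and liquid volume should match across tubes, and the appropriate blank should be subtracted from each absorbance. Percent hemolysis should then equal 100 × (sample − saline control)/(water control − saline control), with the spread of the triplicates shown.

With that arithmetic confirmed, her conclusion stands. She can write, "Both alumina finishes were non-hemolytic after one hour at 37 °C," and proceed to the rest of her biocompatibility work without an overnight run.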